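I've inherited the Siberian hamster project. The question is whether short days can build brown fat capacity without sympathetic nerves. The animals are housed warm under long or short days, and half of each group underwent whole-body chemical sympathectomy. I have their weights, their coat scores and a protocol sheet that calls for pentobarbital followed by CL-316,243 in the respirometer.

Above all, I must record them awake. Under pentobarbital, sympathectomized hamsters might fail to deliver enough oxygen to perfectly good fat, and I would mistake that for lost capacity. I'll pilot the dose and thermoneutral temperature, allow 90 minutes of acclimation, and give saline first to see what handling does. Once the trace settles, I'll inject CL and calculate the sustained rise. I'm extrapolating from slim evidence in mice, so before blaming brown fat for any shortfall, I'll digest fresh tissue and measure its oxygen consumption with and without CL.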